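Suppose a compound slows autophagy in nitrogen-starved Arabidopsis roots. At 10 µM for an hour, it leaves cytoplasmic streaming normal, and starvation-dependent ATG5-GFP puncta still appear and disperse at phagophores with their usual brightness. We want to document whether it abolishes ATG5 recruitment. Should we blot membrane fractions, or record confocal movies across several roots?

**Best answer:** Using spots to report binding can be risky, because a spot requires clustering as well, and anything that binds without clustering gets scored as absent. When an inhibitor erases ATG5 puncta, the protein can remain on membranes, probably ones too small to see. Images then place the block too early, and you need fractionation and an ATG8 lipidation blot.

That mistake, however, needs a missing signal to misread. Your puncta still form, in the right place and in response to starvation, so recruitment is visibly occurring. A crude pellet would tell you less about its location.

Record the movies. Use identical settings for treated and vehicle roots, count new puncta per area per minute, and report that ATG5 is still recruited.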